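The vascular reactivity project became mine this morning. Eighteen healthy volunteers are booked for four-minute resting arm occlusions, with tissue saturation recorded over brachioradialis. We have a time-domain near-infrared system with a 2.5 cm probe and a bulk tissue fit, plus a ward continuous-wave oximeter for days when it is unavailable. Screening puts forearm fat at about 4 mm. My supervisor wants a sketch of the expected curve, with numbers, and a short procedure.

First I need to decide which machine the sketch describes, because that could change the slope more than twofold. My instinct is to work from oxygen consumption, or take the roughly 11 points per minute a ward monitor can show and add something for deeper sensing. Neither route is safe. Each device reports its own sampled volume through its own algorithm, and time-domain can be much the slower.

**Starting values.** For this instrument type, spacing, muscle and fat layer, I should draw a baseline near 70% and a decline of about 4 points per minute. Anything from 3 to 5 would be ordinary.

**The curve.** Baseline minus rate times duration gives 58% at three minutes and 54% at our four-minute release, if the first-minute rate continues. Recovering at about a point per second, the trace should regain baseline in around 16 seconds and then overshoot.

**Release rule.** I'll keep the fixed time. A 40% target carried over from another monitor would mean more than seven minutes of inflation, so any such threshold needs piloting.

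**Placement and fitting.** I'll mark brachioradialis on everyone and write down fat thickness, as switching muscles changes the rate. Pilot traces get one line fitted over the first minute of occlusion and another from release to the baseline crossing. Those slopes will replace my starting values.

**Cuff check.** The finger pulse must disappear. I don't want good recordings discarded just because they fall slowly.

**The spare oximeter.** I can't simply swap it in. I need paired recordings, with difference plotted against mean through baseline, occlusion and recovery. If the difference changes with saturation, subtracting an offset won't work, however small the average bias, and I'll analyse the devices separately. I'll also look for flat stretches at its reporting limits, which would spoil the minimum and overshoot area.

**Caveats for my supervisor.** The reference values come from limited evidence in young adults on one design. We have no gold standard to say which machine is right, and changing the site, spacing or fitting model, or adding exercise, would call for fresh values.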